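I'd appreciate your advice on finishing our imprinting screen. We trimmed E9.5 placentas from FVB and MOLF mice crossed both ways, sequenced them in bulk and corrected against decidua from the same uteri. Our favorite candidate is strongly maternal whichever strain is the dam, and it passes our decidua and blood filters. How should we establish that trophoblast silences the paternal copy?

Trimmed placentas carry along the narrow rim of maternal cells touching invasive trophoblast. Whole decidua dilutes that rim, so correction can balance the genome while leaving rim genes strongly maternal in both crosses and unflagged by your filters. Your result therefore cannot distinguish carryover from silencing.

Localize the RNA in situ. Any expression in that rim makes the bulk ratio uninterpretable, even alongside trophoblast signal. Then count parental alleles in cultured trophoblast or genotype-verified fetal cells from both crosses. Until then, call trophoblast allele use unresolved and withhold the imprinting claim.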